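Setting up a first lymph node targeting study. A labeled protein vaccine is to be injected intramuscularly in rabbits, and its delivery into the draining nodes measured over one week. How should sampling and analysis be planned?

Use terminal sampling at about 6, 24, 72 and 168 hours, with three or four rabbits per time and one or two uninjected animals for background. Add a 1 to 2 hour group if the protein is soluble and unadjuvanted, since it drains quickly.

First, map drainage in one or two pilot animals with Evans blue. Inject 0.25 to 0.5 ml at a marked site and fixed depth on one side. Thigh muscle drains largely to the iliac nodes, so collecting only the popliteal can miss delivery.

Collect iliac, inguinal and popliteal nodes separately from both sides, plus blood, spleen, liver, kidney and the injected muscle. Take the injection site last to avoid carryover, then trim and weigh everything, leaving the capsule and adjacent tissue on nodes for sectioning.

With a near-infrared label, image the nodes intact, then quantify homogenates against standards spiked into blank node homogenate. A radiolabel is better for accurate dose accounting, and zirconium-89 PET allows repeated measurements in fewer animals. Either way, remove free label beforehand, retain some dose as a standard, and confirm by gel or ELISA that the signal represents protein. Whole-node totals include any label in the capsule, sinuses and attached lymphatics, so section an extra node or a weighed half at each time to establish entry. Scan entire sections stained for B and T cells, scoring peripheral signal separately from that in follicles and T cell zones.

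Report percent injected dose per node and per gram, because responding nodes enlarge, alongside the fraction of section signal within lymphoid tissue. Show individual animals, contralateral values, peak time and area under the curve, treating each rabbit as one replicate.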